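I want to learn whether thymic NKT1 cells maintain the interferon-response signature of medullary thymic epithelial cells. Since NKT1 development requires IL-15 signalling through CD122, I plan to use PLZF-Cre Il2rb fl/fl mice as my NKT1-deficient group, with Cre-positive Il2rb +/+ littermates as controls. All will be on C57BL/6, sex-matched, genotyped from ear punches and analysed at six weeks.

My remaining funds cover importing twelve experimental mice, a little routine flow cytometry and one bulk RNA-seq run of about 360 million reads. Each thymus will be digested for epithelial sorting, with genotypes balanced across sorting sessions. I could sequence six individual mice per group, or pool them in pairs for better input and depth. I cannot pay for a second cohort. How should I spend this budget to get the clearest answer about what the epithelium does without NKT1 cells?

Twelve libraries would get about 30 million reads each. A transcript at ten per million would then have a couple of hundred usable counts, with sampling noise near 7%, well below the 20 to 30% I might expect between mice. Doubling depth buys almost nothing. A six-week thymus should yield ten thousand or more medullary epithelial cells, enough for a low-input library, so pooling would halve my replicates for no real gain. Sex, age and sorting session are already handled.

All of that assumes these mice actually lack NKT1 cells. Will CD122 be gone before the cells need it? PLZF comes on around the start of NKT development, after which Cre must accumulate and excise both alleles, and any existing message and receptor must decay. Cells could receive their IL-15 signal during that delay, and those escaping deletion could expand to fill the niche. NKT1 numbers might therefore be close to normal, which ear genotyping would never reveal. An unchanged epithelial signature would then mean nothing, and discovering this at harvest would be too late.

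I will hold the order and spend the flow money first, asking the supplying colony to stain thymi from a few spare six-week mutants and controls. CD1d tetramer, T-bet and CD122 will give absolute NKT1 counts and show whether the receptor remains. Only profound depletion would justify importing this cross. Otherwise the money goes to a model with demonstrated thymic NKT1 loss. Once I have such a group, I will sequence six individuals per genotype.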